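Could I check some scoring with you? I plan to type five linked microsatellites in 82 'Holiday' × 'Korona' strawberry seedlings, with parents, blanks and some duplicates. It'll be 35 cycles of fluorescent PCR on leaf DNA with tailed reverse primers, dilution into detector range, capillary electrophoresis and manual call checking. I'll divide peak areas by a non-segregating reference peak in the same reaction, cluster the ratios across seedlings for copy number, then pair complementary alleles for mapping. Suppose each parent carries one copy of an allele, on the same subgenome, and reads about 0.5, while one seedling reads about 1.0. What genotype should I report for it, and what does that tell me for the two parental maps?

Following the allele from the leaf, it shares a tube with the reference, so extraction losses and DNA input largely cancel. In PCR, 35 cycles may reach plateau, but similar products sharing primers tend to keep their proportions, and any consistent efficiency difference is already in the parental 0.5. Some product becomes stutter, a fairly constant fraction for each allele, while tailing limits split peaks from incomplete adenylation. Dilution and injection affect both peaks similarly, and staying in detector range prevents clipping.

Could the remaining noise turn one copy into two? The ratio would have to rise about 50% to cross the midpoint and double to reach 1.0, whereas I would roughly expect 10–20% scatter. Your duplicates and clusters will show this. A same-sized allele from another subgenome could also add area, but your stated parental dosages leave none to inherit. Expect clusters near 0, 0.5 and 1.0, with roughly 20, 41 and 20 seedlings.

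Report the seedling as having two copies, homozygous AA on that subgenome. It received the A-bearing homologue from both 'Holiday' and 'Korona', so it is informative for both maps and should lack both complementary alleles. Only the single-copy seedlings have ambiguous parental origin, which those complementary alleles resolve if they differ.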